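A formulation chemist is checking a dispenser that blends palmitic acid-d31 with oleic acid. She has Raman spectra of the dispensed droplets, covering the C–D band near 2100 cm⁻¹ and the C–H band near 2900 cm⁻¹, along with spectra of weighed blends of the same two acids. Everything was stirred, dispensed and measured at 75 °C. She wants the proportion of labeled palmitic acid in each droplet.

A Raman band is the summed scattering of the bonds in the focus, so its area tracks their number while its shape reflects chain conformation. Write the C–D area as D = gaP and the C–H area as H = ghO. Here P and O are the palmitic and oleic concentrations, a and h are scattering strengths, and g is collection efficiency. Dividing gives R = D/H = kP/O, where k = a/h.

Standards should share the sample's physical state. That condition fails when dried fatty acid blends are used to read chain order in palmitate-loaded cells. Those blends can mix unevenly and miss the cells' narrow, ordered band, so deuterated saturated phospholipid mixed with unsaturated phospholipid is needed.

At 75 °C, however, both acids are melted and form one liquid. Droplets and standards are the same material in the same state, so the weighed blends are appropriate.

Subtract baselines, integrate both bands, and regress the standards' R on their molar ratio to obtain k. Each droplet's palmitic mole fraction is then P/(P + O) = R/(R + k).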